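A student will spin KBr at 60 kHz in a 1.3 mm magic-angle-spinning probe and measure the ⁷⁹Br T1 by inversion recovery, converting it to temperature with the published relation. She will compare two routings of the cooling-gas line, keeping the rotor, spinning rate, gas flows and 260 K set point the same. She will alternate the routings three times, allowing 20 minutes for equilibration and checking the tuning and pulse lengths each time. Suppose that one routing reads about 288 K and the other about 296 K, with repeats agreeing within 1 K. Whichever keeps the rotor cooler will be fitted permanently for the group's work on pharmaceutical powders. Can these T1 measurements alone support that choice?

The quantity of interest is the temperature inside the rotor, so the first issue is whether readings 28 to 36 K above the set point are credible. They are, because the set point describes the gas at a sensor, and friction at 60 kHz can warm a 1.3 mm rotor by tens of kelvin. The KBr reports the net result of that heating and any warming along the line.

The next step is from temperature to relaxation. Bromine relaxation in KBr is driven by lattice vibrations, with T1 varying roughly as the inverse square of temperature here. An 8 K difference therefore corresponds to about 5% in a T1 near 80 ms, which is readily measured with such a strong signal. Spinning stress, the packing of the powder or calibration error might shift the absolute values, but the rotor and rate are unchanged, and a shared offset cannot reverse the order. Likewise, a gradient along the rotor makes each reading an average, but over the same sample volume.

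The measurement could also be disturbed by the rerouting itself. Cooling can detune the probe and spoil the inversion, but tuning and pulse lengths are checked each time. Radiofrequency heating from two short pulses per scan should be negligible. Drift or incomplete equilibration would be expected to spoil agreement across three alternations, yet the repeats fall within 1 K against a gap of 8 K.

That leaves the transfer to pharmaceutical powders. They may heat more under proton decoupling, so 288 K should not be assumed to be their temperature. However, that heat depends on the sample and pulse sequence, while friction depends on the rotor and spinning rate. At the same gas flows, neither gives a reason for the better routing to become the worse one.

The T1 measurements alone would support the choice, and the group should fit the routing that reads about 288 K.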